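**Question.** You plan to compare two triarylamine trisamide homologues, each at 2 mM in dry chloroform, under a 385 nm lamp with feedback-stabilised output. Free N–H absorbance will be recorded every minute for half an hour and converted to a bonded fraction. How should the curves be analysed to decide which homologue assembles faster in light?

**Model answer.** Lamp drift between runs is the obvious concern, but the output is stabilised.

Before fitting anything, note that the rate comes from something disappearing. Parallel routes of disappearance add together, so attributing their sum to one makes it seem too fast. Thus NADH consumption overstates the activity of yeast complex I when a second NADH-oxidising enzyme is carried through purification, and by different amounts in each preparation.

Here free N–H absorbance is lost through both bonding and photo-oxidation. The apparently faster assembler might merely oxidise faster. Nor can the radical fraction be subtracted, since a few percent of radical cations can change the spectra of several times as many molecules, probably by forming mixed-valence aggregates.

The curves are therefore upper limits on bonding and should not be fitted as assembly kinetics. Normalise each and overlay it on the 1566 cm⁻¹ band, the 820 nm absorption and radical content from EPR against TEMPO. Matching shapes would mean that oxidation may account for the loss. Exclude the broad 3200 cm⁻¹ band from bonded N–H. Rank the homologues by growth at 3290 and 1655 cm⁻¹ beyond matched dark controls, and only if prompt scattering confirms assembly.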